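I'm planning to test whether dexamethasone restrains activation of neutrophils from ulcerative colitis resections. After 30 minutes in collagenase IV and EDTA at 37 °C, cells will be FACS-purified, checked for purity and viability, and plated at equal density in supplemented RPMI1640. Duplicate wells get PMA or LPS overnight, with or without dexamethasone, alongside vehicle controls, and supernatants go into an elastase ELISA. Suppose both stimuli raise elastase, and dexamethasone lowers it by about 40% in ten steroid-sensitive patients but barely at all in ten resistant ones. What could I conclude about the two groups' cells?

My first worry is that overnight elastase includes leakage from dead cells. Could dexamethasone simply be keeping them alive? It does delay neutrophil apoptosis, but LPS already does that, and early apoptotic cells retain their granules. PMA kills many neutrophils within hours, but largely through oxidant-driven NET release, itself a consequence of activation. Preventing ordinary apoptosis seems unlikely to explain 40% suppression with both stimuli, although I'd check endpoint viability. Even a survival contribution would be a steroid response that differs between groups.

Then I consider the handling. EDTA inhibits collagenase and may reduce yield, while endotoxin in the enzyme, sorting antibodies, shear and plastic can prime neutrophils. Serum antiproteases can mask elastase, and the solvent can affect release. These exposures are matched, however, and both groups still respond to stimulation, so they are unlikely to create the contrast.

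I would conclude that neutrophils from steroid-sensitive patients respond to dexamethasone with reduced stimulated elastase release, while those from resistant patients respond poorly. That supports clinical resistance being mirrored in the isolated cells. It doesn't establish that the difference is inborn or causes treatment failure, since inflammation and preoperative steroids could have shaped it.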